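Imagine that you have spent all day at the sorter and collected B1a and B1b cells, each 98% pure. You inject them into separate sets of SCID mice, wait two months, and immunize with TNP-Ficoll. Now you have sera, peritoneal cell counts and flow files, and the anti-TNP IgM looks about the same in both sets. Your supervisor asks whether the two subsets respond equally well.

Before you answer, ask what is living in those mice now. Suppose the stray 2% in your B1a tube were B1b cells that expanded ten times as much as the rest. You would have twenty for every ninety-eight, or about a sixth of the population. B1a cells might also lose CD5. Meanwhile, B1b recipients tend to stay as they were. Your matching titers could thus come from CD5-negative cells in both groups, and dividing by all B cells would never reveal it.

So get two numbers from every mouse. Gate B1 cells without CD5, split them by CD5 afterward, and multiply each subset's share of live cells by the live lavage count. Plot anti-TNP IgM against one number, then the other, coloring the points by group. Does it climb with B1b number within both colors, and more consistently than with total B1 number? That suggests CD5-negative cells drive the response, although you would need marked donors to learn their ancestry.

The evidence here is slim, and laboratories disagree, so let your own flow files tell you whether mixing happened.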